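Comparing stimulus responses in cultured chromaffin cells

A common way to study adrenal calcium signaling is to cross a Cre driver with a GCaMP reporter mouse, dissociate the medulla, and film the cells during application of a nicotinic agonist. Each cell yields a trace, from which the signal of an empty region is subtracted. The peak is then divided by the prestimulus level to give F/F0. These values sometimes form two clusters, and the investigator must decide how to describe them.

Before assigning a biological meaning to the clusters, find out whether the small responses belong to the dimmest cells. Even a Rosa26 reporter can be expressed unevenly, as happens with TH-Cre, and barely fluorescent cells can give ratios roughly sevenfold smaller with normal timing.

The likely reason is that an empty region contains none of the cell's autofluorescence, A, which therefore stays in the denominator. For resting indicator fluorescence G and true fold change R:

Observed F/F0 = 1 + (R − 1) × G/(G + A).

Normalization removes expression only if G greatly exceeds A. Because GCaMP6f is faint at rest, this cannot be assumed.

1. Plot each peak ratio against background-subtracted baseline, using recordings made at identical settings.
2. Compare time to peak, half-width, noise and bleaching. Dim, noisy, bleaching cells with ordinary kinetics suggest weak expression. Small ratios in bright cells suggest raised resting calcium. Matching baselines or changed kinetics call for physiological tests.
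3. Immunostain for GFP and tyrosine hydroxylase to assess expression and identity. Estimate A from reporter-negative cells. Ionomycin does not bypass the problem, since A also biases F0/Fmax.
4. Group cells by baseline brightness and give counts, amplitudes and kinetics for each group. Call them cells with high or low basal GCaMP fluorescence, consistent with differing expression. Do not pool amplitudes or equate the smaller ratio with less calcium entry.

Before new experiments, inspect labeling in several animals. TH-Cre can miss most chromaffin cells, whereas Sox10-Cre tends to label nearly all and give consistently large responses. It also labels glia, so confirm identity in slices.

Evidence linking dimness to small ratios is limited, with expression inferred from brightness. The autofluorescence account is untested and the cause of patchiness unknown, so perform these checks in each new preparation.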